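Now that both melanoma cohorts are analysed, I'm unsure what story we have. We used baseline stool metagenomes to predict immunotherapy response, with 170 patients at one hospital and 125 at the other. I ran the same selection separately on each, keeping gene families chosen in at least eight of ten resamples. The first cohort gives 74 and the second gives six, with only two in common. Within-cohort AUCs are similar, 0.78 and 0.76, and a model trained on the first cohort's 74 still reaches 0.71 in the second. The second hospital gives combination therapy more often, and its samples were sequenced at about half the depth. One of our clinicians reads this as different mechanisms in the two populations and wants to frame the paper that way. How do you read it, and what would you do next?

I read this as largely shared signal, with less stable selection in the smaller, shallower cohort. Transfer at 0.71, against 0.76 locally, supports that. Correlated gene families split votes, so poor overlap doesn't establish different mechanisms.

- First, repeatedly subsample cohort one to 125 patients at half depth and rerun selection. If 74 falls to a handful, study design could explain the gap.
- Compare effect sizes and directions for the 74 across cohorts, adjusting for therapy and depth.
- Test whether the model score interacts with regimen or hospital, accepting limited power.
- Bootstrap the AUCs, and confirm selection was nested within cross-validation.
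- If you ranked by random forest SHAP, try Gini importance averaged over about 20 forests, which can select more consistently. It doesn't always, so compare selection frequencies on identical resamples.

I'd frame the paper around a signature that transfers moderately between hospitals, raising different mechanisms as a hypothesis only if clear reversals or interactions emerge.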